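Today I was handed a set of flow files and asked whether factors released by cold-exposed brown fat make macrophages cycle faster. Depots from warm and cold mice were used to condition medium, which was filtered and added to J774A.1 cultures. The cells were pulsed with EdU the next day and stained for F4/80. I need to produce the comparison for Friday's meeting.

I first need to know what could be in the F4/80+ gate. In a digest of cold brown fat, it would include monocyte-derived dendritic cells, whose cycling could be mistaken for macrophage division. Here the tissue supplied only filtered medium, and the stained cells are a macrophage line, so there are no dendritic cells to separate. I will gate live F4/80+ singlets, calculate the EdU+ fraction, and compare warm with cold medium, treating each donor mouse as a replicate. An increase would mean that more of these cultured macrophages are synthesising DNA.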